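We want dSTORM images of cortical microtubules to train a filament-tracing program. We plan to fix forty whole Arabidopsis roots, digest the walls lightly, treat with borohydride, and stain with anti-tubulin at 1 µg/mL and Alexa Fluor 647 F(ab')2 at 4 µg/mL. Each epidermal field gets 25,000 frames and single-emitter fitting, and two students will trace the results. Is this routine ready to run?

One part needs a pilot. You are putting abundant label into a thick specimen, then using an analysis that needs each signal to stand alone. A small fraction of any such label is always emitting. As the total grows, neighboring signals merge, while those outside the focal plane add a glow that makes every position less certain.

In a root, the wall restricts TIRF, so your beam will reach dye well beyond the cortical array. Bundles will supply the overlapping blinks. Your students could end up tracing haze, and the program would learn their guesses.

The 1-10 µg/mL of secondary that serves animal cells can prevent reconstruction altogether in whole roots. Results vary between labs, so test a few roots before committing all forty. Leave the primary at 1 µg/mL and compare secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL with your planned dose. Incubate for three hours at 37°C, wash and postfix. Estimate localization precision for each, using a formula that includes background noise. The best is likely to be near 0.04-0.1 µg/mL. Stain the training set at whichever concentration gives the best precision while the filaments remain unbroken.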